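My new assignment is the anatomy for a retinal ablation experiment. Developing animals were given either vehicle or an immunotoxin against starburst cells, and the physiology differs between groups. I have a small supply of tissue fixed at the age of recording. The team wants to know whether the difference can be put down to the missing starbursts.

The routine would be to show selective staining and count starbursts, nearby cells and ganglion cells, but that assumes any accidental killing happens close to the target. Uptake in a living retina needn't follow the staining pattern. Horizontal cells could fall as far as starbursts do, with ganglion cells largely preserved and photoreceptors looking untouched. The evidence for that is narrow, so I can't predict it here either way.

I therefore want vertical sections at equivalent eccentricities, with all layers in view. Besides ChAT and a ganglion cell marker, I need calretinin or calbindin, after checking in controls that it labels horizontal cells in this species. DAPI will give me thickness.

I'll sort cells by location and shape so that abundant classes don't swamp rare ones. Each animal supplies one density per class, in cells per millimeter, and fractional loss is 1 − (treated / control). I'll weigh each loss against the target's regardless of significance, and recheck unexpected ones with a different marker.

If a second class has dropped substantially, I'll tell the team that this experiment cannot isolate the starburst contribution.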